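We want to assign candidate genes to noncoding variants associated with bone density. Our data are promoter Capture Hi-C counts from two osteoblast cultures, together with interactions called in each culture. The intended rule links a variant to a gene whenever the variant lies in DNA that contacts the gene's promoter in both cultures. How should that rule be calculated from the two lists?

A library records a sparse random sample of ligation products, and a loop raises counts across several neighboring fragments. A loop at position m is therefore called at x = m + e₁ in one culture and y = m + e₂ in the other, where each e is a sampling displacement.

An exact join demands e₁ = e₂, so it loses real gene links. Exact agreement spans under 10% (ChiCMaxima) to roughly 50% (GOTHiC), and higher need not mean more accurate.

Since x − y = e₁ − e₂, recurring loops should instead produce small separations. After excluding trans and bait-to-bait contacts, calculate

d(x) = min |x − y|

over the other culture's calls for the same bait. Choose T to cover the cluster of small distances, initially 20 kb, and keep calls with d ≤ T. Report the fractions of each culture's calls with d = 0 and d ≤ T.

Link variants to genes through these matched regions, treating links as candidates because this resolution cannot isolate an enhancer. Experience differs between labs, so confirm shared peaks in quantile-normalized, smoothed profiles.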